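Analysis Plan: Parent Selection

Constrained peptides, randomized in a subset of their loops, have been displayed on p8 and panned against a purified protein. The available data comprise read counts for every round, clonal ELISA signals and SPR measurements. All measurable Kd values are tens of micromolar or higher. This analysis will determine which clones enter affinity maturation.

Advance any early-enriching, dominant clone with the best confirmed binder, even if ELISA and SPR are negative. Filtering on those assays could exclude an excellent parent whose binding emerges only through repeated, avid selection. As supporting evidence is sparse, candidates will undergo competition with a confirmed peptide and two rounds of pooled, single-position NNK selection covering all non-cysteine residues. Target-independent recovery and preferences will disqualify a candidate, but failed competition alone will not. Previously untouched loops will then be randomized separately on p8, with binding loops fixed. Only improved clones will proceed to p3, where avidity is lost.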